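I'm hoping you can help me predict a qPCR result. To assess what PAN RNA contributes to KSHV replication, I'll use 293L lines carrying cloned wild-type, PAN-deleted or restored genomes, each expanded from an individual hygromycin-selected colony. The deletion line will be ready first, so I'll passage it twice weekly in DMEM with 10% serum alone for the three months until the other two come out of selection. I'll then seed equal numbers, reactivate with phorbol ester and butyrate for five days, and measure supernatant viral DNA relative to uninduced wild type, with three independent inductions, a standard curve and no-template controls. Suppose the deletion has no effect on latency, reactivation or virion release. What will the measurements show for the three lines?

If the deletion is neutral, my first expectation is three matching lines, but that requires them to hold similar amounts of viral genome on the day of induction. So I need to think about what happens during the wait. The cloned KSHV genome persists as an episome, and its retention in 293-derived cells is imperfect. Hygromycin normally removes the cells that lose it. The deletion line will spend three months without that selection, while the other two come straight out of it.

How much loss would that cause? About 26 passages means roughly 70 to 90 doublings. If a few percent of cells lose the genome per generation, say 3 to 5%, only about 1 to 10% would still carry it, and any growth advantage of virus-free cells would reduce that further. A stably retaining clone is possible, but I wouldn't count on it. Seeding equal cell numbers therefore won't seed equal genomes, and three inductions of the same depleted culture will all reproduce the deficit.

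I also wonder about clonal variation, since single colonies can differ severalfold in copy number and inducibility. That could separate wild type from restored in either direction, but it is probably smaller than the loss from prolonged unselected growth.

I expect wild type and restored to show clear, broadly similar increases over uninduced wild type, with the deletion line much lower, plausibly tenfold or more and perhaps near the uninduced baseline. It would look like a PAN requirement confirmed by rescue, although the cause would be episome loss. I would freeze the deletion line early or keep it in hygromycin, then compare several clones per genotype with matched culture histories. Before induction, I would measure intracellular viral genomes per cell and the GFP-positive fraction, if the construct has that marker. With those matched, the three should give similar yields.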